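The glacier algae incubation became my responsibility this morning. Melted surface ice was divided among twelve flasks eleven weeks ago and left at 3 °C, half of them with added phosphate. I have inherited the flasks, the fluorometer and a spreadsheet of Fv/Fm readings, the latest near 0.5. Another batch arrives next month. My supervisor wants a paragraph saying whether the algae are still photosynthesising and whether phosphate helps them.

Each number in this spreadsheet comes from flashing dark-adapted cells and comparing their minimum fluorescence, Fo, with their maximum, Fm. That captures the potential efficiency of any photosystem II still giving a signal, but never tests whether electrons keep flowing in light. After eleven weeks, 0.5 could belong either to working algae or to algae with no measurable transport. Above all, then, I need rapid light curves.

I will dark-adapt every aliquot for twenty minutes and take (Fm − Fo)/Fm. The same aliquot then gets nine light levels, 20 seconds each, ending near 3,500 µmol photons m⁻² s⁻¹. That should suit such dark cells, though I will confirm saturation on fresh material.

At each irradiance E, I need the fluorescence F and its pulsed maximum Fm′. These give Y = (Fm′ − F)/Fm′ and relative transport, rETR = 0.5 × Y × E, supposing the photosystems divide the light evenly. Given a real response, I will fit rETR = E/(aE² + bE + c) and extract rETRmax = 1/(b + 2√(ac)). If I see only noise, I will try a filtered blank and a growing culture before writing "undetectable".

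I will also count cells with and without pigment, watching for collapsed ones and chytrids, although good colour cannot overrule a flat curve.

My paragraph will call flasks active, and assess phosphate's effect on photophysiology, only where I detect transport. For the inherited dates I can say just that variable fluorescence was still present. Unresponsive cells might be dormant, so they will go into favourable conditions for at least a week of repeated curves.

I have no starting rETRmax for comparison, and too little is known about how fast transport fades for me to guess when any loss began. Next month's batch gets the whole procedure on arrival and at every sampling, weekly to begin with.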